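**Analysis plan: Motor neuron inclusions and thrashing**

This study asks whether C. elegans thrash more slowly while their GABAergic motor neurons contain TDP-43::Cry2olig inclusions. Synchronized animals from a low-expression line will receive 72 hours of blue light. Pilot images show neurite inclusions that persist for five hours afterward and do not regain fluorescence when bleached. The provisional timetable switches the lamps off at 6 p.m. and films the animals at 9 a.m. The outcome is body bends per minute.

Fifteen dark hours separate induction from filming, which may exceed the inclusions' lifetime. They can be immobile six hours after illumination but dissolve at approximately twelve, ultimately leaving predominantly nuclear signal. Neither early persistence nor a flat bleaching trace establishes overnight survival.

**Timing.** Illumination will be shifted to end at 9 a.m. Filming will begin immediately and finish by 3 p.m., with siblings imaged to verify inclusions.

**Lifetime.** Because the twelve-hour value is approximate and evidence across laboratories is inconsistent, we will check this line. Independent cohorts, including Cry2olig-only controls, will each be imaged once at 0, 1, 6, 12, 16 or 24 hours. Mean counts per 20 micrometers of neurite in illuminated (N) and age-matched dark (D) animals give R(t) = [N(t) − D(t)] / [N(0) − D(0)]. The final assay window will cover times with R near one. Nuclear signal in intact neurons will confirm reversal.

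**Comparisons.** Thrashing will be compared with dark-kept siblings, since the fusion itself impairs movement, and with illuminated Cry2olig-only animals. Overnight cohorts will be analyzed separately as recovery, where deficits may reflect earlier damage.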